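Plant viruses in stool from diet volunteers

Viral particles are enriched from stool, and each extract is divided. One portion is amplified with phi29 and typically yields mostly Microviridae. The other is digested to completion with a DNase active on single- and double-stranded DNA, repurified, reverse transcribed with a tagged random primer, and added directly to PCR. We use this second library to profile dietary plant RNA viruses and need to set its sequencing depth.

1. Identify which templates reach reverse transcription. When single-stranded DNA is present, this workflow can recover Microviridae as heavily as phi29 does, although laboratories differ on this. Here, digestion after extraction removes those genomes, which no longer have capsids to protect them.

2. Order the usual depth for an RNA virome. With their DNA gone, Microviridae need no extra allowance.

3. Map against references that include plant RNA viruses, and profile as normal. Glance at the Microviridae count during routine quality control, since it offers a free check on the digestion.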